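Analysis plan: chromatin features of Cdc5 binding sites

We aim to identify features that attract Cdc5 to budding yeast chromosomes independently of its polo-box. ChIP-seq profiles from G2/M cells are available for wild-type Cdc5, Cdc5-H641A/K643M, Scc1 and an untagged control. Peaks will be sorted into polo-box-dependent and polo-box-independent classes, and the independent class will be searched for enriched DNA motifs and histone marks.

The usual rule would label any peak that survives H641A/K643M as independent. However, this phosphate-pincer mutant keeps roughly 50–70% of the signal at cohesin sites that do require docking, so our search could simply rediscover features of cohesin sites.

Classification will instead rest on new profiles of the binding-cleft mutant W517F/V518A/L530A, expressed from its native promoter. Because it cannot sustain growth, strains will carry a repressible wild-type copy. This will be shut off for about 30 minutes in G1 and kept off through release into G2/M arrest.

Retention per peak will be (mutant − untagged)/(wild type − untagged), using ChIP/input. Before sorting, we will require equal protein levels and near-zero retention at several arm cohesin sites by qPCR. Since misfolding could also erase peaks, we will confirm their loss with chromosome-bound Scc1 carrying alanines at positions 183, 194, 195, 219 and 220.

Only peaks that persist in the cleft mutant, as subtelomeric ones should, will enter the search. Expected retention is approximate, so we will report both alleles.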